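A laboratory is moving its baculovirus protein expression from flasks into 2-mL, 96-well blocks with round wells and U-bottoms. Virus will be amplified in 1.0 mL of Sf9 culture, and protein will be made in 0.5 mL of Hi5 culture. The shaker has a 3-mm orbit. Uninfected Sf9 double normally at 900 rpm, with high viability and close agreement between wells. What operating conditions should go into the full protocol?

Use about 1,200 rpm throughout, including amplification. The reason follows from what produces a good growth curve in a small well.

Cells stay evenly supplied with oxygen and nutrients while the flow lifts them as fast as they sink. Stokes' law gives their sinking speed as v = ΔρgD²/(18μ), where D is cell diameter, Δρ is their excess density, g is gravity and μ is viscosity. Infection makes Sf9 swell. Other things being equal, a 25% larger diameter multiplies v by 1.25², or about 1.6. The existing counts therefore describe cells that are easier to suspend than those that will make the virus. Hi5 are also large and prone to settle.

The shaker supplies an acceleration a = (2πN/60)² × d/2, with N in rpm and orbit diameter d in meters. For d = 0.003, this is about 1.4 g at 900 rpm and 2.4 g at 1,200. The equations explain the shortfall, but the working speed itself rests on one laboratory's experience, with no established upper limit, so verify it.

1. Set 1,200 rpm for growth, transfection, amplification and expression. Do not reduce it after infection for fear of shear.
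2. Use a breathable seal, 27 °C and about 70% humidity. Limit incubations to about four days because of evaporation.
3. Test Hi5 and visibly swollen Sf9 at their working volumes. Look for sediment immediately after stopping, then count the upper liquid before and after resuspension. An increase means settling.
4. If comparing speeds, use 1,000, 1,200 and 1,400 rpm. Accept one that gives no sediment, good viability and a dry seal.
5. Compare titers and yields with flasks, and exclude settling before blaming a construct. A fluorescent infection marker exposes weak wells, which a second amplification can even out.

Other orbits, square wells and volumes outside 0.5-1.0 mL change the flow and need separate validation.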